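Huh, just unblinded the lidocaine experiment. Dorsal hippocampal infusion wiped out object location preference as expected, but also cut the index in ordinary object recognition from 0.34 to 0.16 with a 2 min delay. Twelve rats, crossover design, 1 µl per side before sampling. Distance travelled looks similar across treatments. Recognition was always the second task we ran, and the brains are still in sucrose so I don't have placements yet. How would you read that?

I'd read it as a convincing location effect plus a partial recognition deficit that could well be hippocampal. A short delay doesn't guarantee that recognition bypasses the dorsal hippocampus, though its involvement varies between labs and procedures, so check it in your setup. I'd consider these explanations:

1. The hippocampus really contributes. Acute inactivation can reveal effects that lesions miss, and your drug was active during both sampling and test. Compare raw times for each object: more familiar exploration suggests forgetting, whereas less novel exploration may reflect altered novelty processing.
2. The lidocaine spread. A volume of 1 µl can reach overlying cortex or thalamus, especially from a misplaced tip. Map placements blind and compare them with each rat's deficit. Tracks won't show spread, so check that with dye in a spare animal.
3. The rats sampled less. Similar distance doesn't mean similar object investigation, so hand score it. If it differs, end future samples at 30 seconds of exploration.
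4. Task order contributed. Repeated infusions and waning interest could make the second task more vulnerable. Split the data by crossover period and look for damage around the tips.

While the brains sink, get the confidence interval on the paired difference and test 0.16 against zero. Then repeat with 0.5 µl per side and counterbalanced task order, or use fluorescent muscimol to spare passing fibres and see the spread. I'd believe a deficit that survived that.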